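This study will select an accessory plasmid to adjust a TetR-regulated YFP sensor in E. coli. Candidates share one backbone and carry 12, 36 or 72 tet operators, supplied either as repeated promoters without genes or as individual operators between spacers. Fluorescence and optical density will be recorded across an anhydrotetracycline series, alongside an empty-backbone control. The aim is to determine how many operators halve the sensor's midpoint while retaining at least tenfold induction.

We will analyze the two architectures separately. Pooling by operator count would obscure the stronger TetR sequestration expected from bare operators, which should give lower midpoints, higher leak and smaller fold induction than promoter arrays.

We will fit Hill curves with a baseline, omit midpoints for nearly flat responses, and plot all three quantities against operators per plasmid × copy number. Each architecture will receive its own interpolated count for halving the midpoint, checked against the tenfold requirement. Because prior evidence is limited, the ratio of those counts will supply our estimate of relative potency.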